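It is tempting to call neurons indifferent when they spread evenly across stripes of a guidance protein that repels their neighbours. Yet on stripes made with fivefold more protein, those same neurons accumulate.

Similarly, an inhibitor dose that silences one form of the proteasome, the cell's protein shredder, leaves another form partly working, although both carry the targeted subunit. That subunit's contribution is then underestimated.

In both, what suffices for one population conceals another.

**Exercise**

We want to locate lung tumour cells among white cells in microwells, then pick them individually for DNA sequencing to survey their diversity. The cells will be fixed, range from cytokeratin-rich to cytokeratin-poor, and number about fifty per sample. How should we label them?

**Solution**

One test must serve unequal responders, so a strength suited to the strongest will overlook the rest. Cytokeratin-rich cells resemble the repelled neurons and the sensitive proteasome. Directly labelled antibodies would reveal them but could miss about 90% of the faint cells, biasing the survey.

Here the remedy is more light per bound antibody, which pooling direct conjugates for isoform coverage does not ensure. Use unlabelled IgG1 cytokeratin primaries (5 µg/mL, 30 minutes), wash, and follow with Alexa Fluor 488 anti-IgG1 (10 µg/mL, 20 minutes). Mark leukocytes with an IgG2a CD45 antibody, such as 5B1, which that secondary ignores. Set exposure on a dim line, then pick nucleated, green, CD45-negative cells.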